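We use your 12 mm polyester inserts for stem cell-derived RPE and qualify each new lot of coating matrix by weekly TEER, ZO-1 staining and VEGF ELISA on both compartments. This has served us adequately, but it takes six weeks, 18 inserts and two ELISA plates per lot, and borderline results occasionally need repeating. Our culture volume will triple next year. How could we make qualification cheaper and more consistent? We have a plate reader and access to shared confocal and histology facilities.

The biggest saving is to qualify fewer lots. Ask your matrix supplier to reserve a year's supply at your tripled volume, shelf life permitting, then test a sample and buy that lot. Single-use aliquots will help keep it consistent.

For the test itself, let TEER carry the decision. Run four inserts on the candidate lot, four on your current lot and one coated blank, which halves your insert use. Seed from one frozen cell bank at a fixed passage and density, so that cell variation isn't mistaken for matrix variation. Check attachment on days one and three to reject obvious failures early, then measure weekly at the same temperature and interval after feeding. If you use chopsticks, a chamber electrode will reduce scatter.

Set pass limits from your existing records. A reasonable starting point is blank-corrected TEER above your usual minimum and at least 80% of the reference, with uniform cobblestone morphology. If week four would have predicted week six for past lots, including the poor ones, stop at four.

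Freeze 24-hour medium from both compartments and fix the inserts, but run VEGF and ZO-1 only on borderline lots, which should spare you most repeat cultures. Polarized cells on coated inserts can give a flat VEGF ratio, particularly with short collections, so before rejecting a lot on that alone, stain cryosections for BEST1 and compare its basolateral:apical intensity ratio with the reference lot's. If VEGF or ZO-1 has ever caught a failure that TEER missed, keep it as a single endpoint, using strip wells for the ELISA. Run both schemes together for one or two lots before switching.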